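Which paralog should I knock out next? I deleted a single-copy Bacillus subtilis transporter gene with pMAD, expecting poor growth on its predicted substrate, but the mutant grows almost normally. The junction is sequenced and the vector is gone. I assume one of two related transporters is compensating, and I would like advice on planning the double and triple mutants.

Your nearly normal mutant has been checked only for its junction and vector loss. Construction with pMAD can leave the target at another locus, where expression could mimic redundancy. The frequency is unknown, so check before building on this strain.

Amplify with two primers entirely within the deleted region that match neither paralog. You want a band from the parent and none from the mutant or water, while an unrelated locus amplifies from the same mutant DNA. Restreak positives, retest fresh DNA and abandon any that remain positive. Then delete each paralog, repeating the checks at every step and in the final strain.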